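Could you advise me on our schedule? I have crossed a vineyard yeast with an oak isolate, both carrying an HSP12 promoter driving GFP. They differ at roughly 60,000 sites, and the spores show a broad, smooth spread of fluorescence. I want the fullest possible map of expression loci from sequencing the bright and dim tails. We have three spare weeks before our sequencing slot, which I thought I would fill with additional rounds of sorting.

Put those weeks into two more meioses. Your spores inherit long blocks in which alleles that raise and lower GFP can cancel, and extra sorting mainly amplifies whatever difference remains.

Mate the spores randomly in bulk, sporulate, and repeat, keeping the population large and unselected. Separating those neighbors should give more loci and narrower peaks. Only then sort haploids from each 5% tail, re-sorting twice if days remain.

Not every lab sees a gain, so also sort some of today's spores and compare peak counts at a matched false discovery rate.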